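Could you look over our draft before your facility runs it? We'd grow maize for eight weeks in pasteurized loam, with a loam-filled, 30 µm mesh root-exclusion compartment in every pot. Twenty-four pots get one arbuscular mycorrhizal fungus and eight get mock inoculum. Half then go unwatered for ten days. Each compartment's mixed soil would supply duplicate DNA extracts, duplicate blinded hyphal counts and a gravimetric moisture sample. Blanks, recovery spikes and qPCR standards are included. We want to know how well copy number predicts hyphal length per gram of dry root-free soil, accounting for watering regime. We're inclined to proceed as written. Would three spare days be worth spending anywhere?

The mesh keeps roots, and the fungal DNA inside them, out of the sampled soil, while filling the compartment with the same loam avoids calibrating in an unrepresentative substrate. Both measurements come from one mixed sample, so patchiness should contribute little to their disagreement.

Could drought distort the comparison? Wet and dry samples contain different amounts of soil per gram, but the gravimetric measurement corrects that. Differences in extraction or inhibition should show in the spikes. Dead hyphae and residual DNA surviving pasteurization would appear in the mock pots, which cover both watering regimes.

Suppose all of that behaves and copy number still predicts length poorly. The likeliest biological reason is that spores hold many nuclei while contributing no length, and emptied hyphae retain length with little DNA. Drought could shift either proportion. Yet you are asking how well the prediction works, and under which watering regime, so such a mismatch would be a legitimate result. Spore counts or vitality staining might explain it, but are unnecessary for measuring it.

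What about a misleadingly good result? Eight mock pots near zero and twenty-four colonized pots could give a handsome line merely by separating presence from absence. That is settled in the analysis and requires no further bench work.

There is also a risk that the inoculated pots will span a narrow range of lengths. However, hyphal growth into compartments generally varies between pots, and your duplicates will show how much of the spread is measurement error. Twelve pots per regime will give a useful estimate of prediction error over that range, though only a rough comparison of slopes. Three days of preliminary work could not reveal what range eight weeks of growth will produce, and would mostly repeat checks already built into the run.

I would proceed as written and keep the three days. When the data arrive, fit the relationship on inoculated pots only, with duplicates averaged within each pot and watering regime included, and let the mocks define the background.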